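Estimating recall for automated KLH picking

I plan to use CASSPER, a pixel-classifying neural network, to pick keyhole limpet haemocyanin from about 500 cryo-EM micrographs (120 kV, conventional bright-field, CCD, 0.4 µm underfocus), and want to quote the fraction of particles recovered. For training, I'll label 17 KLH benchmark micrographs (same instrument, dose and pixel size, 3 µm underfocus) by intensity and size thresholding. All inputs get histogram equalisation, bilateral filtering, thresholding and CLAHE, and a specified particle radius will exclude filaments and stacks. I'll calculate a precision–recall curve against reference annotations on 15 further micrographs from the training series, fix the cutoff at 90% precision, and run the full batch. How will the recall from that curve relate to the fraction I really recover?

I first need to ask whether the 15 test micrographs resemble the 500 to be picked. They share the instrument, dose and pixel size, but training and testing both use 3 µm underfocus, while the batch uses 0.4 µm. Without a phase plate, defocus supplies most of the coarse contrast that makes particles visible.

How big is that change? At 120 kV the wavelength is about 0.0335 Å, so for 100 Å features I get a defocus phase shift of roughly 0.32 radians at 3 µm and 0.04 at 0.4 µm. Allowing for around 7% amplitude contrast, I estimate roughly three to four times less signal across 50–100 Å features, against much the same noise. KLH is large and may remain faintly visible, but that is a severe loss for a network trained only on bold, fringed particles.

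Could the preprocessing rescue it? Equalisation and CLAHE stretch noise along with signal, and bilateral filtering cannot restore contrast that was never recorded. I would expect weaker scores and fragmented masks, which the fixed cutoff and radius criterion will reject, while enhanced ice texture may be picked instead.

I also wonder whether threshold-derived labels favour easy particles. They may, but independent reference annotations would already expose that loss in the curve, so it matters much less.

I therefore expect the curve's recall to overestimate the fraction really recovered, probably substantially, and the 90% precision is unlikely to transfer either. The size of the gap needs measuring. I would carefully annotate representative 0.4 µm micrographs, ideally using coordinates from aligned high-defocus exposures of the same fields if available. I would then retrain on some, set the cutoff on others and quote recall from a held-out set. The present curve describes performance only at 3 µm.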